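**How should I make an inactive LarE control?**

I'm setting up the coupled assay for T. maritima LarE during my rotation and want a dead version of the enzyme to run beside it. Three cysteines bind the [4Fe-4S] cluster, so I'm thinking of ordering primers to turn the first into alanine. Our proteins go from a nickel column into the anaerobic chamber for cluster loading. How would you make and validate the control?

**Best answer**

Plan on replacing all three cysteines. Once reconstituted, LarE with just one changed to alanine gives around two-thirds of the normal assay signal and looks almost like wild type at 410 nm. Your "dead" enzyme would be working.

1. Prepare wild type and your single mutant the same way, with the same time in air, since even wild type fades. Read A410/A280 at 100 μM as soon as purification ends. Expect the mutant's ratio to be about half as large.
2. Incubate both anoxically with DTT, excess iron and a sulfur source, desalt, and scan again. The gap should mostly close.
3. Keeping them anoxic, measure the mutant's activity beside a wild-type dilution series and an enzyme-free blank. This is the deciding test. You need the dilutions because the assay responds nonlinearly to enzyme amount.
4. If clear activity remains, build all three doubles and the triple. Doubles lose much of their activity, and the triple loses nearly all.

Confirm that the triple folds, and reconstitute it to measure background absorbance. If it then assays near the blank, make it your control.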